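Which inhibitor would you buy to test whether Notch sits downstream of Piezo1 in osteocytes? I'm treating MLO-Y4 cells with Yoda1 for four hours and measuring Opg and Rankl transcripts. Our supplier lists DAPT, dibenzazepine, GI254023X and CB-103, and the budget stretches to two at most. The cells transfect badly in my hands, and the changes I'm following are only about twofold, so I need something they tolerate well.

I'd buy DAPT and GI254023X. DAPT is generally well tolerated over a few hours and blocks gamma-secretase cleavage of all the Notch receptors, which helps when you don't know which one matters. GI254023X blocks ADAM10 at the preceding step, where Piezo1 calcium entry is thought to act. Dibenzazepine would largely duplicate DAPT.

Start with 10 µM DAPT or 5 µM GI254023X, added an hour before Yoda1 and left in. Make 10 mM stocks and match total DMSO at 0.2% or less. Include each inhibitor alone, and keep the collagen coating and cell density consistent, because Notch signalling depends on cell contact.

Measure Hes1 and Hey1 in the first experiment, adding a sample at one to two hours because Hes1 can peak early. If DAPT blocks their induction but spares the Opg and Rankl changes, Notch probably isn't required. If only DAPT blunts those changes, check Yoda1 calcium entry with it present before crediting Notch, since it can reduce that entry in endothelial cells and might in osteocytes. For twofold effects, plan on four or five independent experiments with two reference genes, and report each transcript as well as the ratio.

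Both enzymes have other substrates, so I'd swap GI254023X for CB-103 if your claim is specifically about Notch-driven transcription, after a quick tolerance test at 1 to 10 µM. That swap also makes sense if you plan to measure soluble RANKL later, since ADAM10 can shed it.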